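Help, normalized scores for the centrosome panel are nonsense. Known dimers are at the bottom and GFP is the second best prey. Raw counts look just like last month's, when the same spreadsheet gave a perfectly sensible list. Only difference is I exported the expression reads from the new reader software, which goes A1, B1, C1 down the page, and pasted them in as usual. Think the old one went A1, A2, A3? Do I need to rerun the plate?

No, you shouldn't need to rerun it. Almost certainly your spreadsheet expects wells across rows, while the new export runs down columns, so most counts are being divided by another well's expression.

Open last month's export to confirm the order, then check the second value you pasted. If it belongs to B1 but sits beside A2, that's your answer. Don't check with the first or last well, since those match either way.

Reimport the original file with its well labels and match by well ID using XLOOKUP or INDEX/MATCH, watching for A1 versus A01. Avoid sorting alphabetically, which puts A10 before A2. Your dimers should rise and GFP should drop. If they don't, check that the new software exported the same channel and blank subtraction.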